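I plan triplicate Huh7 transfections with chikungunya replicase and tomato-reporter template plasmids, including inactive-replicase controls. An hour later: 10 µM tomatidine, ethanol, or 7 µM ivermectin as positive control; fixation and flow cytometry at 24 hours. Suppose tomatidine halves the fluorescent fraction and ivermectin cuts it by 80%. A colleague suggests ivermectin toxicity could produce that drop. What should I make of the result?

Let's start with what we count, which is the fraction of recovered, intact cells that turn red. Ivermectin at 7 µM is approaching the range where cultured cells suffer, depending on serum and density, so your colleague's question is fair. But killing cells indiscriminately removes red and dark cells together and leaves the fraction unchanged.

Suppose we start with 20 red cells per hundred. To reach 4% by death alone, we would have to lose about 83% of the red cells while sparing every dark one. Alternatively, the survivors would have to be so impaired that most fell below the gate, despite the strong amplification a working replicase provides. Either requires severe damage, which we would expect to show up as poor cell recovery or shifted scatter. Some toxicity is plausible over a day, but ivermectin has established activity against alphavirus replication at low micromolar concentrations, so inhibition is the likelier explanation for most of the drop.

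We should also ask whether adding drugs an hour after transfection reduces plasmid expression. The inactive replicase establishes that the signal depends on replication, but does not locate where a drug acts. Again, a modest expression effect would more readily dim strongly amplified cells than remove half or four-fifths of them. A parallel constitutive fluorescent reporter, with a fixable viability dye, would measure this if we want to claim a direct action on the replicase.

So we can take ivermectin as a working positive control, provided the existing counts and scatter show no collapse, without attributing every percentage point to specific inhibition. Tomatidine is judged against ethanol, so its result would stand even if ivermectin were somewhat toxic. The likeliest reading is that tomatidine inhibits replicase-dependent reporter expression, halving the positive fraction at a stage independent of viral entry.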